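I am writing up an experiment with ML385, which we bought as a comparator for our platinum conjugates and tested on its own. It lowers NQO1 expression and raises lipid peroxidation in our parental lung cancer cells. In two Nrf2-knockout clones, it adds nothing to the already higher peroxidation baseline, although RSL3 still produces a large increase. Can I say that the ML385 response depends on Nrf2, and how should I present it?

Yes, your data support that reading. An Nrf2 knockout can mislead when a drug needs reduction, as Pt(IV) conjugates do, because the deletion may also slow payload release. Evidence for that is mixed, so check release when you test your conjugates. ML385, however, is active as supplied and has no activation step to lose.

Go ahead with the usual analysis. Plot baselines alongside fold changes for both clones, and test the genotype-by-treatment interaction across independent experiments. Show NQO1 as evidence of pathway inhibition and RSL3 as evidence of assay headroom.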